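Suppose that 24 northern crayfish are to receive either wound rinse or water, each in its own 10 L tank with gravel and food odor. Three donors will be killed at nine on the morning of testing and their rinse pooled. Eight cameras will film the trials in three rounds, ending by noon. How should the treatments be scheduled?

Preparing material on the day can be a costly way of avoiding storage. Signals often outlast the tissue they came from, since detection may need only one durable component. Indeed, this rinse can still alarm crayfish after about a month at −20°C, so a long study may need just one donor pool. Labs differ on this, and such a study should check its thawed stock.

Here, however, nothing needs storing. The last trial ends within three hours of collection, inside the working window of about 3.5 hours, and every treated animal already shares one pool. Use the fresh rinse as planned, randomly assign four rinse and four water tanks per round, and treat round as a block.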